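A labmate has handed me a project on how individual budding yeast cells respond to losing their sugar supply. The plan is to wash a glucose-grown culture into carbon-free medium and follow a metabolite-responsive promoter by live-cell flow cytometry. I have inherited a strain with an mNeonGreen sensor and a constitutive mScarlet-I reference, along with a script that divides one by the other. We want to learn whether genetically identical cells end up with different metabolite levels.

The biggest decision is which color carries the signal, and I need it to be red. Without glucose, some cells will become strongly acidic while their neighbors stay nearer normal. The usual pKa tables make these proteins look well matched, but the values for yeast are around 5.4 for mNeonGreen and 4.0 for mScarlet-I.

Using fraction fluorescent ≈ 1 / (1 + 10^(pKa − pH)), I get about 30% of green and 90% of red remaining at pH 5. That is only an estimate, but it means the script could show two populations even if every promoter behaved identically. Scaling to a control median would move both peaks together. Reversing the colors and keeping the ratio would just make the acidic cells look high.

So I'll work in this order.

1. I'll place mScarlet-I behind the responsive promoter and test it with a known stimulus, since the new sensor may perform differently.
2. I'll discard doublets and budding cells, then divide red height by forward-scatter height (FSC-H) for each event. Size is an imperfect but usable proxy for general expression.
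3. I'll starve constitutive controls for both colors alongside it. Red should track FSC-H, and red/FSC-H should form one peak. Quenching is an inference, so this is also my own check on it. If constitutive green splits, a matching split in the old sensor is no evidence about metabolites.
4. I'll add pHluorin2 to the red strain, leaving out mNeonGreen because their spectra overlap. Green emission under violet excitation divided by that under blue will fall as cells acidify.
5. At about four and eight hours, I'll fit a two-component Gaussian mixture to that pH signal and compare red/FSC-H between the groups.

Only a difference that survives this earns a metabolite interpretation. Even then, I must allow for the acidic cells' poorer growth.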